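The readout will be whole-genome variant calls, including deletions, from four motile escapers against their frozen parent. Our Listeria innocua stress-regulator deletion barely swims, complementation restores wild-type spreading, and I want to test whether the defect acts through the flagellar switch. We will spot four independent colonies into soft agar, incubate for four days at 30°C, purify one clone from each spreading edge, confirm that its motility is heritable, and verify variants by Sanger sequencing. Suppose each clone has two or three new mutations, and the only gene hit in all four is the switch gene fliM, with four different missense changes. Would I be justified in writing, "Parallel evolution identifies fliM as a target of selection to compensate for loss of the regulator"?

The first concern is whether the four hits could be coincidence or shared ancestry. Separate colonies and four different substitutions establish independent origins, and with only two or three mutations per clone among roughly 3,000 genes, chance convergence is implausible. Sequencing against the parent, calling deletions and confirming by Sanger address pre-existing variants and miscalls. Heritability excludes a temporary adjustment, and complementation ties the original defect to the regulator. Selection on fliM would be well supported.

The sentence also says why fliM was selected, namely to compensate for the missing regulator. Yet the escapers have both lacked the regulator and spent four days in soft agar, after which the farthest travellers were picked. That procedure rewards better spreading in any background. FliM helps set how often the motor switches direction, which affects passage through agar, and the wild type need not be optimal for these plates. Missense changes in fliM could therefore be favoured with the regulator intact.

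Could the severity of the defect settle this? A large recovery from barely swimming is suggestive, but a general improvement in spreading could also amplify residual motility. Complementation does not distinguish these explanations, and neither does the frozen parent, which never underwent selection. Both predict the result you describe.

I would therefore add four wild-type lines under the same selection and sequence their edge clones. Recurrent fliM changes there would point to general adaptation to the assay, whereas their confinement to the deletion lines would support compensation, though without proving that the regulator normally acts through the switch. Until that comparison is made, write, "Parallel evolution identifies fliM as a target of selection for soft-agar spreading in the regulator deletion background."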